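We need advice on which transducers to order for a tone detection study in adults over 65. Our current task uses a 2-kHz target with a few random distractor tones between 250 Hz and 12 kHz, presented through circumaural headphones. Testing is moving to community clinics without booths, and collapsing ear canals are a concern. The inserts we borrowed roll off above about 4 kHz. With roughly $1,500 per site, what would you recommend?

I would order closed audiometric circumaurals such as the RadioEar DD450. They cover 12 kHz, attenuate room noise usefully and rarely collapse canals, which is mainly a problem with supra-aural cushions. Get a quote including calibration, as that plus a USB interface may stretch $1,500. If your current headphones seal well, they may already do.

Etymotic ER-2 inserts are the alternative for noisier rooms or canals that still collapse. They have the bandwidth, but check price and maximum output for listeners with hearing loss. Avoid inserts like those you borrowed, because losing the high distractors changes the task. Squeezing all the distractors below 4 kHz instead may raise thresholds substantially by making the target harder to pick out, so compare both ranges in the same listeners before trying that.

At each site, measure room noise and quiet thresholds, including the distractor frequencies, since many people over 65 won't hear the highest tones on any transducer.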